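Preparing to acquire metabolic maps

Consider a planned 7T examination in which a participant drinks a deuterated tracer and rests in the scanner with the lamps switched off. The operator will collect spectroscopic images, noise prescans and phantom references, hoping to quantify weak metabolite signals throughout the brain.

The lamps are dark, but their breaker is still on. Lighting can add deuterium receive noise, which switching off the main breaker reduces. An ordinary switch probably leaves some, although this is inferred from one room and the mechanism is unsettled. Obtain facilities' permission and verify that oxygen monitoring, ventilation, intercom and emergency lighting will remain available. Warn the participant and maintain monitoring. Then keep the breaker off during imaging, noise prescans and, as a precaution, phantom calibration, restoring it before the participant is brought out.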